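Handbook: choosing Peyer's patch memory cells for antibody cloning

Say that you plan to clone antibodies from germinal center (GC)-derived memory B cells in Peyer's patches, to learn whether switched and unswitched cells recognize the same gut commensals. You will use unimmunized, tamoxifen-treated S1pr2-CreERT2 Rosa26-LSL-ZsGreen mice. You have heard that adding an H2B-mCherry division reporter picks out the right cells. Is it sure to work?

No. It is a workable way to enrich them, but some activated cells also dilute mCherry, and any GC-derived cells that stopped dividing early would be missed. It is worth considering because the driver labels activated B cells too, and labeled patch memory includes little-divided cells that may not come from GCs.

1. Phenotype the labeled memory first, since laboratories disagree in their findings. Stain for IgD, IgM, CD80 and PD-L2, with no-tamoxifen mice to show background. If most cells are switched or CD80⁺ PD-L2⁺ and labeled CD38⁺ GL7⁺ IgD⁺ cells are scarce, ZsGreen alone will probably do.

2. Otherwise, sequence labeled IgD⁺ memory. Broad, substantial mutation favors GC origin and lets you skip the cross. Many near-germline antibodies point to a mixture, so continue.

3. Add Vav-tTA and tetO-H2B-mCherry to the line. Under doxycycline, each division then dilutes the existing mCherry.

4. Inject 2 mg doxycycline intraperitoneally, then supply 1 g/L in drinking water with 5% sucrose for six days. Give 12 mg tamoxifen orally three days after the injection, and harvest three or ten days after tamoxifen. These intervals, borrowed from immunized mice, let dividing cells dim before they are labeled.

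5. Gate CD38⁺ GL7⁻ ZsGreen⁺ B cells. Use follicular cells from the same patches to define high mCherry and GC cells to define low, which corresponds to at least four divisions.

6. Do not select by isotype or antigen binding. A switched gate would remove one side of your comparison, and bait can miss most memory while enriching little-divided cells.

7. Sort the mCherry-low cells, record their isotypes, and clone their antibodies. Compare commensal binding between switched and unswitched cells, describing the sorted pool as predominantly GC-derived.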